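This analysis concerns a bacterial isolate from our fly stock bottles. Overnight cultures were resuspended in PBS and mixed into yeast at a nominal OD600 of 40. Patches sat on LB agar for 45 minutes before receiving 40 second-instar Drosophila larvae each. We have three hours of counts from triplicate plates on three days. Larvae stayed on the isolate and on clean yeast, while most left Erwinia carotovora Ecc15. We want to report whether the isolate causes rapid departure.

The natural first step is to compare the fraction off the food with that on clean yeast, and we will do exactly that. This comparison can mislead when patches sit on plain agar or agarose. Bacteria from overnight cultures apparently need fresh nutrients to make aversive cues, and yeast paste alone is insufficient, so larvae may have nothing to respond to. Our patches spent 45 minutes on LB, longer than the 30 minutes known to work for Ecc15, and larvae did leave Ecc15. We have no reason to replace these data.

For each plate and time point, we will divide the number of larvae off the patch by the number added. We will average the three plates within each day and plot the time courses by treatment. At 2.5 hours, we will report each bacterium's difference from clean yeast with a confidence interval, treating days as the independent replicates.

If the interval excludes substantial departure, we will conclude that the isolate caused no rapid escape on LB at this dose. That conclusion will not extend to slower avoidance or other conditions.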